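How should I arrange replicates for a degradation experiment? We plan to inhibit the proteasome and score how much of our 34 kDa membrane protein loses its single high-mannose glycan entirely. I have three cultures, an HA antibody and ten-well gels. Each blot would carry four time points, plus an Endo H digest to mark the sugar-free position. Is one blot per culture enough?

Before counting blots, look at your marker, which is chemically a little different from the thing it represents. Near-identical molecules need not travel together when movement depends on charge, shape and detergent binding as well as mass, and replication only repeats the offset.

Endo H leaves one GlcNAc behind. Your marker could therefore sit too high, and you might exclude the truly deglycosylated band as a fragment.

Although it adds just 0.2 kDa, that sugar can visibly slow a membrane protein of this size, probably not by mass alone. This rests on one protein, so test yours first. Run complete Endo H and PNGase F digests side by side as thin, equally intense bands. If they separate reproducibly, use one blot per culture with both markers, scoring against PNGase F. Otherwise, label the scored band "one sugar or none".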